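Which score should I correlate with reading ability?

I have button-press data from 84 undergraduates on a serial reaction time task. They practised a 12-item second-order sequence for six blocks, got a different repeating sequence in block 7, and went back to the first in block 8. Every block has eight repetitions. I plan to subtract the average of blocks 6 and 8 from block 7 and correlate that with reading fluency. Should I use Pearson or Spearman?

Best answer: Fix the score first. People start adapting to a new sequence within two or three repetitions, which speeds up block 7. They need about as long to readjust, which slows block 8. Both shrink your difference, so a quick adapter can look like a poor learner.

Plot median correct reaction time per repetition across blocks 6 to 8. Beforehand, define "early" as trials 3–26, skipping the two unpredictable trials, and "late" as the final 24. From each person's window medians, calculate:

- Initial cost = early 7 − late 6. Substitute early 6 if training shows rest or warm-up effects.
- Adaptation = (early 7 − late 7) − (early 6 − late 6).

Score recovery separately from block 8's opening repetitions.

Correlate fluency with initial cost, choosing the coefficient as you normally would, but check split-half reliability first because 24 trials give a noisy score. These windows rest on limited eye-movement evidence, so report your whole-block score too, and prefer it if block 7's curve is flat.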